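A detector proven on one branch of a family may overlook the rest. Today's reading concerned "universal" influenza typing primers, validated mainly on bird viruses. They can fail on pig swabs full of virus, probably because swine lineages match them poorly. Pooling primers for each local lineage helps. What carries over is that sensitivity belongs to the variants tested.

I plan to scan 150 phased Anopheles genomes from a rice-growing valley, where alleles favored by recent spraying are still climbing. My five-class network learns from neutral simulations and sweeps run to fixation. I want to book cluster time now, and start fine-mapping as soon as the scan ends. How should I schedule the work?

That timetable assumes that performance on one variety of target holds for another, which may lack the cues being recognized. Completed sweeps are my bird viruses, while the valley supplies the pig samples. Unlike a failed PCR, though, my network always returns an answer. For centered partial hard sweeps, that answer can usually be "linked" and rarely "soft", probably because they resemble completed sweeps' shoulders. I'd spend weeks fine-mapping next door.

Not every lab sees this, so validation gets the first booking. I'll simulate nine classes, about 2,000 examples each, adding partial hard and soft sweeps ending at frequencies of 0.20–0.99, plus their linked versions. Fine-mapping will wait until a held-out comparison shows whether this recovers most partial hard sweeps while matching the old network on the original classes.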